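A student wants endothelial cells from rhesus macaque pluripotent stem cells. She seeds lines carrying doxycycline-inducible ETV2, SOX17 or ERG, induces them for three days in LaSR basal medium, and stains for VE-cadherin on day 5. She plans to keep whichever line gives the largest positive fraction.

**1. What produces each percentage?**

It comes from a factor acting under particular culture conditions. In human cells, SOX17 can convert almost nothing in undisturbed wells but approach half after sparse replating, without added growth factors. ETV2 conversion can roughly triple when plain DMEM/F12 replaces LaSR basal. Her single condition could therefore hide a strong factor.

**2. What should she do before choosing?**

She should induce every line in LaSR basal, mTeSR and plain DMEM/F12, holding growth factors and maintenance medium constant. On day 2, she should leave half the wells undisturbed and dissociate the rest with Accutase. Those cells go onto laminin-511 fragment at about 18,000 cells/cm², with 5 µM Y-27632 and continued doxycycline. On day 5, she should count cells and score VE-cadherin, CD34 and CD31 separately against uninduced controls.

**3. Will macaque cells respond like human cells?**

That is uncertain, since the replating evidence rests mainly on SOX17 in one human line. Her paired wells will answer the question, and she should confirm the winner in a second macaque line.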